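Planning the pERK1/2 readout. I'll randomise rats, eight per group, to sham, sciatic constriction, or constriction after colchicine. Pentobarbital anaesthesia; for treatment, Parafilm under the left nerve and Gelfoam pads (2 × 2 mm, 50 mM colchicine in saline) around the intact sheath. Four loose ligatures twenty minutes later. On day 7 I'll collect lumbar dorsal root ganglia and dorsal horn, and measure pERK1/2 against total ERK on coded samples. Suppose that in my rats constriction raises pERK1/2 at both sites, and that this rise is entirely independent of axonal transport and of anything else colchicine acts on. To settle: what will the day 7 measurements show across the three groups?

Let's draw three bars for each tissue. Sham sets our baseline, and constriction sits above it. We have stipulated that this rise depends on nothing colchicine acts on, so even a complete transport block leaves it intact. To move the third bar, we need a separate effect of the treatment.

Could the pads do that? Only the treated group gets Parafilm, Gelfoam and twenty extra minutes of exposure, so we might wonder whether wetting or cooling the nerve dampens its response. But to mimic a drug effect, this would have to suppress signalling for a week while four ligatures continue to injure the nerve. Brief contact with saline outside an intact sheath is very unlikely to do that, and any handling injury would tend to push the signal up.

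Could colchicine add a signal of its own? At 50 mM it can injure axons and interrupt retrograde trophic support, so we cannot exclude some extra activation in the ganglia. However, we are adding it to a nerve in which constriction already damages many of the same axons. A modest increment is plausible, but it would not erase the rise, and a large one is less likely.

So on day 7 we expect a low pERK1/2 to total ERK ratio in shams and a raised, broadly similar ratio in both constriction groups, in the ipsilateral ganglia and dorsal horn alike. Colchicine will not bring either back towards sham. Giving the other groups saline pads would match the surgery more closely, but would not change that prediction.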